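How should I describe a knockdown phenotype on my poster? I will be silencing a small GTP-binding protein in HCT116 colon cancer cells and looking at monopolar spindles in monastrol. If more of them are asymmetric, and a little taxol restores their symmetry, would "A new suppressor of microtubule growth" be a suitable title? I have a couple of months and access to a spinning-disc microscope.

Title it "A protein involved in spindle microtubule dynamics", and get the direction from separate experiments. "Suppressor" could be backwards. In HeLa cells, knocking down DRG1 gives taxol-rescued asymmetric monoasters, although purified *Xenopus* DRG1 drives tubulin polymerisation and protects microtubules from cold.

Labs differ in their results here, and HCT116 need not behave like HeLa, so use that spinning disc to check your own line. Track EB3 comets in silenced and control mitotic cells in the same session. You can say that silencing accelerates plus ends only if those comets move faster. Even then, the effect might be indirect, perhaps through extra free tubulin.

For the protein's own role, see whether the purified protein changes tubulin polymerisation and the amount of polymer surviving on ice. A test for inhibition needs enough tubulin for the control to assemble. Then chill silenced and control cells for an hour, rewarm them, and measure prometaphase spindle volume from time zero. Put "suppressor" in the title if both the biochemistry and the cells support it.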